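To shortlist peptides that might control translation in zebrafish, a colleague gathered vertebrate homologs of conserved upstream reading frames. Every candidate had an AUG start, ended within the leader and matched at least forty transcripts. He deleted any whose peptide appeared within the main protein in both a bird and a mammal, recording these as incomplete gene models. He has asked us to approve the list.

Real regulatory upstream ORFs can be spliced onto the main ORF, in plants in up to about a quarter of homologous transcripts across distant lineages. His deletions may therefore include regulators. He should restore them and calculate fused / (fused + separate) for each, counting matches inside a transcript's largest ORF as fused. The plant cutoff of 0.3 may not transfer, so he must first score established vertebrate regulators and choose a threshold that retains them. Candidates just beneath it remain undecided and deserve reporter tests.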